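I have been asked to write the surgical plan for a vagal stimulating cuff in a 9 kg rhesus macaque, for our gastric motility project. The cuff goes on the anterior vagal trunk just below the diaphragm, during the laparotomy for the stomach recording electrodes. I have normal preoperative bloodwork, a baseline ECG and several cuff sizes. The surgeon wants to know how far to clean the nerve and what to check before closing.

The default is to handle the nerve as little as possible and keep its epineurium. Is there any reason to depart from that?

In a rhesus neck there can be. The cervical sympathetic trunk usually runs beside the vagus and sometimes shares its covering, so a cuff can enclose both and speed the heart. There I would ask the surgeon to trace and separate the trunk, opening the shared covering if necessary.

Our cuff, however, goes below the diaphragm. At that level the anterior vagal trunk lies on the esophagus, while the sympathetic chains lie back against the spine. A cuff cannot catch them, and opening the epineurium would risk the fascicles for no benefit.

I will write the ordinary plan. We will gently free enough nerve for the cuff, preserve the epineurium and blood supply, choose a size that does not compress, and anchor the lead with slack. Before closing, we will compare impedance with the manufacturer's range and run the protocol's test stimulation while recording from the stomach.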